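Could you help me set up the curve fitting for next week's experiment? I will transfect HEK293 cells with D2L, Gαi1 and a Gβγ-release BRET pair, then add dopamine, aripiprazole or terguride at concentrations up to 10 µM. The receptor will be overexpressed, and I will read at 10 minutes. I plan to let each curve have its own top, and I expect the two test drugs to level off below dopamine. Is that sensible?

Forcing all three curves to dopamine's height would overstate both test drugs. That temptation comes from GαoA assays with overexpressed D2L, where even very weak agonists can look full. Labs report differing outcomes there, so anyone using GαoA should check with aripiprazole. You are transfecting Gαi1, to which that pattern does not extend. Expect aripiprazole and terguride to level off at roughly two thirds of dopamine's maximum.

Put vehicle wells and a complete dopamine series on each plate. Subtract the vehicle response, then fit a sigmoid to each drug with its top and EC50 free. Confirm that the highest concentrations define a plateau. Divide each fitted top by dopamine's from the same plate, and summarise those fractions across independent transfections.

Gαi1 distinguishes only a few partial agonists from dopamine, but your two are among them. They may well be indistinguishable from each other, so give confidence intervals. Go ahead with your planned fits, and read the intermediate plateaus as partial agonism at Gαi1.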